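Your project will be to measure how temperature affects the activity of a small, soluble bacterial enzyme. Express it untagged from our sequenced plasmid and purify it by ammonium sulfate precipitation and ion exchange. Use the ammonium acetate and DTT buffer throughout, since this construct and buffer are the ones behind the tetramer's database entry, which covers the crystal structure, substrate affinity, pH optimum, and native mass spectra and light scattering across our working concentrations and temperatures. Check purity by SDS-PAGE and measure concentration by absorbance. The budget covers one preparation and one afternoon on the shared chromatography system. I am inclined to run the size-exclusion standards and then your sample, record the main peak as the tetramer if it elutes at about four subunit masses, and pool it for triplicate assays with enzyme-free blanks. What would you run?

Elution volume reports hydrodynamic size, so an elongated dimer or trimer could in principle pass for a tetramer. That would matter for an unknown protein, but this exact untagged construct, in this buffer, already has a crystal structure, native mass spectra and light scattering behind it. My column only has to show that my preparation behaves as expected, and resolving a fourfold difference from the monomer is well within its ability.

Dilution on the column will be perhaps five- to tenfold, with more in the assay. Dissociation could then masquerade as a temperature effect, except that the existing measurements span our working concentrations and temperatures. I see little to gain from repeating them. A contaminant of similar size is also unlikely to mislead me after two purification steps, since the gel should reveal anything abundant enough to shift the absorbance by more than several percent. Even then, a constant concentration error would scale every rate equally and leave the curve's shape intact.

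Ammonium acetate buffers weakly near neutrality, and its pH could move a few tenths of a unit over twenty degrees. That is probably minor near a broad optimum, and the recorded pH behavior gives me a basis for interpreting activity in this buffer. The enzyme-free blanks will cover faster spontaneous substrate breakdown in the warmer assays.

Time looks sufficient too. Assuming a 24 mL column at about 0.5 mL per minute, equilibration, standards and sample should take three to four hours, leaving little room for extra injections that would be unlikely to change what I pool.

I will run the standards and then my sample, as proposed. If the main peak elutes at about four subunit masses, I will record it as the tetramer and pool it for the triplicate assays with their blanks.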